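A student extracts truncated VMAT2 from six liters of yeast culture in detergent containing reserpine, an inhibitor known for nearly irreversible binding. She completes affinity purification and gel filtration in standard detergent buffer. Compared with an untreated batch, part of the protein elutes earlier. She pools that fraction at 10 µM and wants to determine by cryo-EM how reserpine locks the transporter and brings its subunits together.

Ligand density reflects the fraction of particles occupied at freezing. If a fraction f binds during extraction, then after time t without free drug, and neglecting rebinding,

occupancy = f × exp(−k_off × t).

Neither f in lysate nor the dissociation rate k_off in detergent follows from behavior in energized vesicles. The product can be near zero, and an empty map cannot reveal which factor failed.

Dosing purified protein supplies fresh drug and shortens t. Because the proton gradient accelerates reserpine binding without being essential, this can fill the site.

Elution volume depends on the size and shape of the whole particle. An empty transporter attached to a host complex also elutes early, so the shift establishes neither occupancy nor self-association. The procedure follows.

1. Reserve half the pool. Give the rest 100 µM reserpine, nominally a tenfold excess, for two hours on ice. This is the decisive step. Binding can then withstand one drug-free gel filtration and concentration. A weak amine would instead go in last, at 1–10 mM for an hour on ice, and stay in.

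2. Identify the early peak through color, gel bands and mass spectrometry against the yeast proteome. Cytochrome c oxidase is one candidate.

3. Consider keeping a homogeneous complex, since a transporter of about 50 kDa aligns poorly alone. If early drug promotes it, retain both doses.

4. Freeze both halves and compare pockets and conformations. Start the early-only model empty, lumen-facing and partially occluded. Expect bound reserpine to favor a cytoplasm-open state, but build it only into density.

5. Test any partner by colocalization and co-immunoprecipitation, and look for distortion against partner-free structures.

The structural basis is narrow, late loading is less certain without the partner, and other laboratories' findings vary. Step 4 tests whether the argument holds for this preparation.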